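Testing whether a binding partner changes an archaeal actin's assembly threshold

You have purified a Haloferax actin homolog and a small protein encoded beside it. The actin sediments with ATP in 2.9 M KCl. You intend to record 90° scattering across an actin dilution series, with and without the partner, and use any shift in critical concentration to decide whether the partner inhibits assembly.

Likely problem: Both series may stay flat. A haloarchaeal actin can pellet yet scatter undetectably for hours, so a missing signal cannot establish inhibition.

Remedy: Test the highest actin concentration alone, with and without 17.6% PEG 8000, using 3 mM MgATP. Crowding probably collects filaments into brighter bundles. Run ADP and protein-free controls, keep final KCl constant, and inspect for salt crystals. Adjust PEG until only ATP gives a clear signal, or omit it if scattering is already strong.

Incubate both series in tubes for three hours at 37 °C. Read at 315 nm, rereading some later to confirm a plateau. Subtract matching PEG blanks and fit I = b + m·max(0, C − Cc), where I is intensity, C is total actin, b is baseline and m is slope. Include several points below each threshold, Cc.

Verification: Expect rough agreement with PEG-free pelleting, but confirm any partner effect that way, since crowding can shift Cc. Report apparent values. These conditions rest on one protein and may need tuning.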